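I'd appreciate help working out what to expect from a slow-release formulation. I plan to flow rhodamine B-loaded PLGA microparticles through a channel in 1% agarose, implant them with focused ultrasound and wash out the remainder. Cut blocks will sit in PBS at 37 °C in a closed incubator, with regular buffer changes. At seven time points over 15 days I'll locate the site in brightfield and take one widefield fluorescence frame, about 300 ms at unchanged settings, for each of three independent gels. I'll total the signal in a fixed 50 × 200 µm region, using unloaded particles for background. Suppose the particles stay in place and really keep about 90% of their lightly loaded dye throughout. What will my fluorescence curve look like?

I start with photobleaching, since fading would look just like release. Seven frames of about 300 ms add up to only about two seconds of excitation per gel. The site is found in brightfield, and the blocks otherwise sit in the dark. To add even another 10% loss, the dye would need a bleaching half-life of roughly 14 seconds under the lamp. Rhodamine B is fairly photostable and should last considerably longer at ordinary widefield intensities, so I would expect a loss of a few percent at most.

Next I ask whether brightness will track the amount of dye retained. Heavily loaded particles can self-quench and then brighten as dye leaves, but light loading makes that unlikely. PLGA takes up water and can acidify internally as it degrades, yet rhodamine B remains fluorescent in mildly acidic conditions, so I expect only modest changes from its surroundings. Released dye shouldn't linger in the measured region either, because a small molecule crosses a millimetre of 1% agarose in roughly an hour or less, and the buffer changes remove it.

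I therefore expect a nearly flat curve, starting at 100% and staying at around 90% or a little above through day 15, with any small drop probably coming early as dye near the particle surfaces leaves. Refocusing and repositioning the small region may produce scatter comparable to that drop, so I would normalise each gel to its own first frame and read the plateau as good retention.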